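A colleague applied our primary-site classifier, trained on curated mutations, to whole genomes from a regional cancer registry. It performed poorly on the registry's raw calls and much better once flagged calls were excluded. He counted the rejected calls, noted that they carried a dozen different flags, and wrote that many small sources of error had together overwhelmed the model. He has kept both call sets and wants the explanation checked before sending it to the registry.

Counting flags does not show what harmed the predictions. One systematic artefact can cause most of the loss, perhaps four-fifths, though evidence for that share is slim. He should compare rejected, passing and training spectra, find substitution classes inflated across unrelated cancers, and check for surrounding repeats. He should then remove each suspect's flagged calls alone, keep all other failures, and rescore with the same model. Dividing the accuracy gained by the gain from full filtering gives its share, which he should confirm in held-out tumours. Real predictions still need full filtering.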